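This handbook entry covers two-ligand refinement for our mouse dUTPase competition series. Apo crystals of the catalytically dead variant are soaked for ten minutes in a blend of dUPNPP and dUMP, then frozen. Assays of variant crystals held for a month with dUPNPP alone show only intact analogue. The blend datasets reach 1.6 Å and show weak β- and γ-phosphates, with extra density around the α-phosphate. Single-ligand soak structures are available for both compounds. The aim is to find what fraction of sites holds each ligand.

A quick refinement with fully occupied analogue would overstate its binding, inflate the outer phosphate B-factors and leave the dUMP density unexplained. These maps need two components.

The source of the dUMP coordinates matters when analogue is hydrolysed inside the crystal. Product formed there can retain a post-inversion pose that added product does not reproduce, and the reference should then come from analogue co-crystals aged to completion. This variant leaves the analogue intact for a month, so the dUMP in a ten-minute soak came from the solution. The ordinary dUMP soak is the right reference.

1. Refine a ligand-free model against the blend data and calculate omit maps. This shows the ligand density before either pose can bias it.
2. Superpose the two single-ligand structures using active-site protein atoms. Their ligands entered by the same route as those in the blend, so both are suitable starting poses.
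3. Place the ligands as mutually exclusive alternatives with tetrahedral phosphate restraints. Each site can hold only one, and overlapping density would otherwise distort their geometry.
4. Estimate the analogue occupancy q from the β- and γ-phosphates, because dUMP contributes no atoms there.
5. Assign dUMP an occupancy of 1 − q if the shared nucleoside density indicates a full site. Otherwise let the sum fall below one, so that empty sites are not counted as dUMP.
6. Refine from several starting values of q and compare ligand B-factors with those of neighbouring atoms. Occupancy and B-factor are correlated, so a single run can mislead.
7. Inspect the final difference map, checking partly occupied water and metal sites if peaks remain. These can differ between the two complexes.
8. Report both fractions with their spread across replicate crystals, since soaking varies from one crystal to the next.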